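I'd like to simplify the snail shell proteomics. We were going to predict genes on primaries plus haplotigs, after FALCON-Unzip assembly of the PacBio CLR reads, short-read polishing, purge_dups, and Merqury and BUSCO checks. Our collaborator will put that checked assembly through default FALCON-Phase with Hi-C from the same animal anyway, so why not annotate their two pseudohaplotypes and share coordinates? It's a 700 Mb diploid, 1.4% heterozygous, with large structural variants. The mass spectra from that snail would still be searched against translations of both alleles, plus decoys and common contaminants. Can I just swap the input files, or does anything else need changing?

Since the spectra come from the sequenced snail, the value of your database is that it holds both of that animal's alleles. At 1.4% heterozygosity, plenty of tryptic peptides will differ between them, so what matters is whether everything in the primaries and haplotigs survives into the two pseudohaplotypes.

Phase switches don't worry me much. They seldom fall within a peptide, and Hi-C from the same animal introduces no foreign variation. Collapsed regions will appear twice, but identical translations are easily merged when you build the database. Your polishing has already addressed CLR frameshifts, and the decoys and contaminants work as before.

The difficulty is how FALCON-Phase builds its output. It aligns haplotigs to primaries, filters those placements, and assigns the resulting paired blocks to phases. Haplotigs without an accepted placement are left out, and wherever there is no paired block, both pseudohaplotypes receive the primary sequence. You get two full-length assemblies that look complete, yet in places contain the same allele twice. Large structural variants make placement harder, and sequence that purge_dups moved out of the primaries is also at risk if it isn't properly paired again. Repetitive shell matrix genes could well sit in such regions.

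Your Merqury and BUSCO results wouldn't reveal this, because they describe the assembly before that step. Nor would the search complain: spectra from a missing allele would simply go unmatched or be assigned to a relative. I can't say how much you would lose, but a straight swap no longer ensures that you are searching every allele you assembled.

You can still share coordinates. Annotate the two pseudohaplotypes, but add a third input containing the haplotigs from the checked assembly that were not fully incorporated, identified from your collaborator's placement and block files. Keep those haplotigs whole so that you don't cut through genes, and predict on them with the same settings. Then pool all the translations, merge identical ones and generate decoys from that combined set. Any additional hits can be reported under their haplotig coordinates.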